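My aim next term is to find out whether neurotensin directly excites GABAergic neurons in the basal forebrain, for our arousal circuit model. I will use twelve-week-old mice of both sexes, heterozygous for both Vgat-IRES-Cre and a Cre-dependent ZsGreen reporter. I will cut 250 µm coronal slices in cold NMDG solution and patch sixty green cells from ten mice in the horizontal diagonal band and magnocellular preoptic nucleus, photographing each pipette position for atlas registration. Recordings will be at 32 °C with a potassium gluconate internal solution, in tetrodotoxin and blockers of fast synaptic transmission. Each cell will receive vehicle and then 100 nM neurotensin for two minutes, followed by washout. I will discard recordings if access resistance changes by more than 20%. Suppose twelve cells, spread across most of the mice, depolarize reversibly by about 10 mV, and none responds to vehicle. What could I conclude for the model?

A reversible 10 mV depolarization that never appears with vehicle is hard to blame on drift or perfusion, especially with unstable recordings excluded. Responders spread across most mice rule out one odd preparation. Tetrodotoxin and the blockers leave some room for glial signals or spike-independent release, but action on the recorded cell is much the simplest reading. Whole-cell dialysis could weaken a G-protein response, which would make me miss responders without creating false ones.

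What kind of neuron would those twelve be, though? Green means that a cell expressed Vgat-driven Cre at some point, because the reporter stays on permanently after recombination. Even weak or transient expression can produce a bright adult cell. In the basal forebrain this matters, since cholinergic neurons can express Vgat and corelease GABA (though results differ between labs on how many a cross like mine labels), and they are intermingled with noncholinergic GABAergic neurons in both nuclei I am sampling. My pipette photographs will establish location but cannot separate the two.

Cholinergic neurons here are also known to carry neurotensin receptors and to be excited by the peptide. Twelve of sixty is only 20%, and even if cholinergic cells form a smaller share of the green population, their large cell bodies could attract my pipette disproportionately. Every responder could therefore be cholinergic, with all my controls looking just as clean. I would then give the model a neurotensin input to its GABAergic population when the input belonged to its cholinergic one, which has different targets and different effects on cortical arousal.

Firing properties would offer only a hint of identity, and tetrodotoxin removes the spikes anyway. I need a marker in the very cells I record, so I will add biocytin to the internal solution and stain for choline acetyltransferase, counting any cell I fail to recover as unidentified.

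As designed, the experiment would let me conclude fairly confidently that neurotensin directly depolarizes some Vgat-lineage neurons, but I could not say that any were noncholinergic. I will add the connection to the model's GABAergic population only if responders from several mice prove negative beside well-stained cholinergic neighbors.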